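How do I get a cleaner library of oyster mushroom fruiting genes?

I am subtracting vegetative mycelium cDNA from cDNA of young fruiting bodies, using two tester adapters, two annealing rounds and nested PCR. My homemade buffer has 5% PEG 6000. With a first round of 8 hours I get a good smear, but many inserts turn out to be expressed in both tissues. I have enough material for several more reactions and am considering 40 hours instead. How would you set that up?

The natural move is to extend the first round and leave everything else alone, but that can cost you the entire smear. You might expect a smaller, cleaner library. In practice, going much past 18 hours in unchanged buffer can put the yield below what PCR will recover.

Your template is made in round two, when a leftover strand with one adapter finds a complement with the other. A long first round depletes those strands until they hardly meet, and tipping two equally depleted tubes together does not speed them up. You have to raise their effective concentration, which is what tripling the PEG does. Fresh driver contributes no adapter-tagged DNA, and I would not bet on extra cycles.

Here is how I would do it.

1. Put about 10 ng of each tester in its own tube with 60 times as much mycelium driver, in 5 µl of your present buffer.
2. Overlay with oil, denature, and anneal at 68 °C for 40 to 45 hours.
3. Pool the pair with no further melting, and **take PEG up to 15%**. The amount to add is pooled volume × (15 − 5)/(stock percentage − 15). If you recover 8 µl and have 55% stock, that is 2 µl.
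4. Anneal for a further 24 hours.
5. Dilute, fill in the ends and do your nested suppression PCR.

Treat the hours as starting points, because they have little support outside one mammalian setting. Your cutoff will vary with DNA input, complexity, salt and PCR sensitivity. Spend your spare material on short, intermediate and long first rounds, each at both final PEG levels.

See which ones amplify, then compare those with unsubtracted cDNA by qPCR. You want a fruiting-specific or spiked marker to climb, and both abundant and rare shared genes to end up similarly low but still present. Take the cleanest condition that works repeatably. If adding PEG is impossible, stay at 8 hours and screen more clones.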